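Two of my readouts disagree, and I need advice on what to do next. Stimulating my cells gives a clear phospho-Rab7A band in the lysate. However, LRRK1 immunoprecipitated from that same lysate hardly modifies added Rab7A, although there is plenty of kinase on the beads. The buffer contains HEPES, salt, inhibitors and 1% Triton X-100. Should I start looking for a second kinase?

Test your extraction conditions before you search for another enzyme. The lysate band records phosphorylation that occurred while the cells were intact. The bead assay needs LRRK1 to remain active afterward, and Triton leaves it with little activity even though it is captured normally.

Stimulate matched dishes and lyse one set in your present buffer. For the other, replace Triton with 0.3% CHAPS, or with 1% digitonin if you already have it. Immunoprecipitate both sets and use Triton-free washes. Give the beads 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C, running recombinant LRRK1 in parallel. Normalize the ratio of phosphorylated to total Rab7A to the LRRK1 band.

Expect similar recovery, with the milder preparation closer to recombinant activity. The supporting evidence is sparse, so let this comparison tell you how large the loss is in your cells.

If activity returns, adopt CHAPS for bead assays. Stay with Triton for lysate blots, where either milder detergent would cost you about half the Rab7A.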